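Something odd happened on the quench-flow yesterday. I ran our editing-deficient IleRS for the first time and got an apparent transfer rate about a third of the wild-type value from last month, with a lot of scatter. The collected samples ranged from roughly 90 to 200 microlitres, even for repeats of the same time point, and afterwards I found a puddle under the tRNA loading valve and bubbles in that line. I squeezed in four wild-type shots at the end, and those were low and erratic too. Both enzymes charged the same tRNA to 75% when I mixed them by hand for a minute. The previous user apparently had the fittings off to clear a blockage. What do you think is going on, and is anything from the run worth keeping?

You almost certainly have a leak at the tRNA loading valve, probably from a fitting that wasn't reseated properly. Lost liquid and trapped air would upset volumes, mixing and timing, which explains why wild type went wrong too.

Discard all the rates, including the threefold difference, since correcting for volume won't fix bad mixing. Keep the hand-mixing result, which shows that the tRNA is chargeable and both enzymes are active. A one-minute endpoint can't reveal a slower transfer step, though, so the mutant's rate is still unknown.

Before using more tRNA:

1. Remake the disturbed fittings, replacing any damaged ferrules or tubing ends. Avoid overtightening.
2. Flush with degassed buffer and purge all bubbles. Unusual resistance suggests that some blockage remains.
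3. Fire about ten buffer shots at one setting and weigh them, with dry tissue under the valve. They should agree within a few percent. Check each loop you plan to use.
4. If it still leaks or volumes wander, inspect the valve and syringe seals and have worn parts replaced.
5. Run a wild-type time course, then the mutant in the same session once you recover last month's rate.

Extend the mutant's time course to about five times the wild type's so that you catch its plateau, since the usual aspartate-to-alanine editing mutation can itself slow transfer, depending on the orthologue. If the mutant is still slower with clean data, repeat at double the concentration of the excess reactant to distinguish weaker binding from slower transfer.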